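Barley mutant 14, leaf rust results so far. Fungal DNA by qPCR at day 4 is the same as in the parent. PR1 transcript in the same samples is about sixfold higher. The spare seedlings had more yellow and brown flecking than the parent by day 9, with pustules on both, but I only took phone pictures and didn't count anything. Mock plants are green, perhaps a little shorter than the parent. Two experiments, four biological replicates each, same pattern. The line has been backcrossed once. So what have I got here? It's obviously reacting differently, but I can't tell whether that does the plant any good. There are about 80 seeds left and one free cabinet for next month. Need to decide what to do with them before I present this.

You have a mutant with a stronger defence response and, so far, no evidence of resistance. My guess is extra flecking with little benefit, but day 4 is before sporulation, and partial resistance to leaf rust often shows as later, fewer or smaller pustules. The shorter mocks hint at mildly constitutive defence, so check their PR1 if you have RNA.

I'd use the cabinet for one experiment taken through to sporulation. Sow 40 seeds, 24 for inoculation in two batches and 16 for mocks, randomised among matching parent plants. Use a light, even dose so pustules stay separate. Count them daily on a marked stretch of first leaf from day 5 until numbers plateau, giving density and latent period (time to half the final count). Photograph with a ruler around day 12 for pustule size and flecking, and measure height and PR1 in the mocks. Delayed, fewer or smaller pustules would mean partial resistance.

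Keep the other 40 seeds, and grow on the mocks for seed and another backcross. After only one, the height, flecking and PR1 could come from different mutations, so you'll need to see whether they cosegregate.

For the talk, say "elevated PR1 after infection, no detectable change in fungal biomass at day 4, and effect on disease still to be measured", and show the photos as preliminary.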